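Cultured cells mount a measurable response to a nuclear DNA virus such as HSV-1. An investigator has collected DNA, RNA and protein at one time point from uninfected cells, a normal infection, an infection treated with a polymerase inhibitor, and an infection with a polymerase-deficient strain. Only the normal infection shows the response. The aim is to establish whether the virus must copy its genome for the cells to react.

Add a nonreplicating mutant that still transcribes abundantly, and compare total viral RNA across all conditions using spike-ins. The design follows from where viral RNA comes from.

To a rough approximation, R = G × E, where R is total viral RNA, G is the number of templates, and E is the RNA accumulated per template. Disabling the polymerase, chemically or genetically, keeps G small and pulls R down. Dependence on replication and dependence on high R thus predict the same negative result.

To separate them, E must be high while G stays at input. Existing ICP4-deficient HSV-1 offers this by overproducing immediate-early transcripts. Run it beside the original four conditions. A mutant with no immediate-early expression tests entry by itself, while single ICP0, ICP22 and ICP27 mutants test particular regulators. In each, assay genome amplification, viral gene classes and the response, keeping precursors distinct if the response involves tRNA.

R must then be measured, drug treatment included, since a few proteins cannot represent it. The viral share of a library depends on host RNA, which mutants shut off unequally, so a fixed reference is needed. Verify that rRNA is stable, add spike-ins to equal quantities of total RNA before ribosomal depletion, and take R = 1,000,000 × viral reads / spike-in reads.

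Now tabulate the stages each infection completes. A requirement allows no exceptions, so one nonreplicating inducer refutes it, once genome qPCR and a second response assay confirm the case. Uniform failure remains ambiguous unless some nonreplicating condition attains the R of an inducing one.

Finally, R is a sum, and one component might be responsible. Identify transcripts higher in all inducers than in the polymerase-deficient infection, then test existing deletions against parental strains, since nonsense alleles retain RNA. If none is needed and the response tracks R, provisionally favor amount. This correlation excludes neither redundancy nor a mutant-specific route, and replication may still contribute normally.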